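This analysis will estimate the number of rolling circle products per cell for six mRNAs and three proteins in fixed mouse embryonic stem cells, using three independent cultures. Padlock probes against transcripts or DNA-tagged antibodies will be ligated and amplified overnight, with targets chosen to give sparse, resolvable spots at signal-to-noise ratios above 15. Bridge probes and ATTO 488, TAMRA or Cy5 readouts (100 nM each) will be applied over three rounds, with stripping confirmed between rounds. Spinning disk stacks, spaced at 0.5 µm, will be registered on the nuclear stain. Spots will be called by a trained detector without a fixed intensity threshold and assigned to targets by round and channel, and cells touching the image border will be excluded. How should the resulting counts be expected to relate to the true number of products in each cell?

The counts should closely match the true number of rolling circle products in each cell. Products are bright and well separated, each of the nine targets has its own combination of round and channel, and confirmed stripping prevents carryover. Steps of 0.5 µm are fine enough that such spots are unlikely to be lost between planes, and excluding border cells removes partial counts.

Without a fixed intensity threshold, the detector could in principle call background fluctuations as spots. For that to inflate counts appreciably, real products would have to be dim enough to resemble noise. At signal-to-noise ratios above 15, they stand far clear of it, and a trained detector still uses local contrast and shape to reject background. Occasional false calls or merged neighbours should therefore make little difference.

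Counts will be reported per target and cell, with variation assessed across the three cultures. Since not every mRNA or protein yields a product, they will be lower than the underlying molecule numbers. As estimates of products per cell, they can be taken at face value.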